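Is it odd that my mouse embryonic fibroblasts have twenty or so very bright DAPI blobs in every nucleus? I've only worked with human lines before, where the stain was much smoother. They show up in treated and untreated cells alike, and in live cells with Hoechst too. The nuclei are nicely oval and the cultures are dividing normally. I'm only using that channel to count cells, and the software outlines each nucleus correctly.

Not at all, that's how mouse nuclei normally look. The blobs are chromocentres, where the pericentromeric heterochromatin of several chromosomes clusters together. It is packed with AT-rich major satellite DNA, which DAPI and Hoechst both favour, and twenty or so per nucleus is typical. Human cells generally lack such prominent clusters, so they stain more smoothly.

Since the software outlines each nucleus correctly, carry on counting as you are. If a later batch ever gets split into several objects per nucleus, a little more smoothing before thresholding should fix it.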